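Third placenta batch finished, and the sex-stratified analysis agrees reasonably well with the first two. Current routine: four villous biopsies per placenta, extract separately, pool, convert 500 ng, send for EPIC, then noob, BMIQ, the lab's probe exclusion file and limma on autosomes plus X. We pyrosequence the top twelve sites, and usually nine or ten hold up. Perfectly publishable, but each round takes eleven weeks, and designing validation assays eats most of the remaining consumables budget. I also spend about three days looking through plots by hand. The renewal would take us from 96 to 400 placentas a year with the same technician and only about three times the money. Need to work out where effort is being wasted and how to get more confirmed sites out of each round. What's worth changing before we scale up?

Your best saving is to stop designing twelve new assays every round. Nine or ten confirmations is already good, but you'll have only about 72% of today's money per placenta.

- Audit the lab's exclusion file first, comparing it with current EPIC cross-reactivity and SNP masks. Count its SNP entries on X separately, since older lists can miss X variants even when their cross-reactive entries cover X. If past validation failures are flagged, updating it buys confirmations for free.
- Rank candidates across all batches by effect size, consistency and neighbouring CpG support, favouring differences above five percentage points and adjusting for cell composition with planet.
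- Validate once or twice a year, reusing assays and including independent placentas. Beyond roughly 20 to 30 loci, multiplexed bisulfite amplicon sequencing deserves a quote.
- Keep four biopsies but pool equal tissue weights before extraction, cutting 1,600 extractions to 400. Compare both methods on about twelve placentas first and freeze spare tissue, since one biopsy containing decidua contaminates the pool.
- Script the QC, including sex and maternal contamination checks, and inspect only flagged samples and finalists.

Before committing, you need an array quote for 400 and a breakdown of the eleven weeks. If queues dominate, overlap batches. If arrays break the budget, array a subset balanced for sex and exposure and keep the rest for targeted replication.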